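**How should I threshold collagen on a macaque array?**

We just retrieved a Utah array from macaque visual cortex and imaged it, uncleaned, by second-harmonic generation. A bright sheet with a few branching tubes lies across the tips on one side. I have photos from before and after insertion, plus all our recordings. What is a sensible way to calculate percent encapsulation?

**Best answer:** Find out what the sheet is first. Normal pia gives a collagen signal just as scar does, and it can peel off onto the tips during extraction. Thresholding would count both, even with the tubes masked.

Those tubes are probably vessels, and they are your best evidence. Trace them looking toward the tips. Use the later photo to draw the electrode grid on the earlier one, then overlay your tracing, flipped because you imaged from underneath. If the branches follow the vessels that were there before insertion, the sheet includes original pia. Support for this approach is slim and comes from human tissue, so verify that sliding or turning the tracing spoils the fit.

Now look at the channels under the match. Big spikes that persisted into late sessions suggest the tips were in cortex and the pia moved at removal. Weak signals cannot settle whether they penetrated.

Report coverage as pial, probably fibrotic, or unresolved, leaving pia out of your percentage. Look separately for cellular collagen running down from the base, since scar can be present too.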